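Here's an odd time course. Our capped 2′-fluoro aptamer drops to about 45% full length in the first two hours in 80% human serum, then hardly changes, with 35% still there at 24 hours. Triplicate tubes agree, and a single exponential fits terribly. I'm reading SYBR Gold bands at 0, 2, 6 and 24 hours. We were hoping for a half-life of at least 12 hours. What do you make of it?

My best bet is that you have two populations, with a little over half cut quickly and the rest well protected. The fall from 45% to 35% implies a half-life of days for the survivors, so your target may be reachable, although the sample as a whole misses it in this serum.

The likeliest cause is mixed folding. Heat a dilute stock to 85 °C for three minutes, cool, add magnesium to 1 to 2 mM and give it 15 minutes at 37 °C. A native gel will show conformers or dimers. Next is incomplete capping, especially if the cap was added after synthesis. Check the intact mass and repurify if needed. The serum could also be losing activity, though that would be unusually fast.

To separate these, run refolded and untreated aptamer side by side, adding points at 15, 30 and 60 minutes. At two hours, give one tube fresh serum, and also add fresh aptamer to serum preincubated for two hours. A higher plateau after refolding points to conformation. Renewed loss with fresh serum, with little cutting in preincubated serum, points to the assay.

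Include a serum-only lane, since SYBR Gold background can mimic a plateau, and check that the survivors still bind. If the plateau persists, use LC-MS to see whether that band is really full length or a stable, slightly clipped product, and report the two phases separately.

Human sera can differ greatly in nuclease activity, so before judging the aptamer against 12 hours, test at least three. Run pegaptanib's oligonucleotide alongside, matched for PEG status, to see how an approved aptamer fares in each.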